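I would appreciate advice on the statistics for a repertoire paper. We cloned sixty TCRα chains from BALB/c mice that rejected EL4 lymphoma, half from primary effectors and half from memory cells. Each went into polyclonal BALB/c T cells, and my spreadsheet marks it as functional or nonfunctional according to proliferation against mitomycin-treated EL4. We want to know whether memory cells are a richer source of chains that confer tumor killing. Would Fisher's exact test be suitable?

Testing that spreadsheet now could mistake a difference in proliferation for a difference in killing. Perhaps half of the true killers are marked nonfunctional, because cells can lyse a tumor without detectably expanding against it. That fraction is poorly established, and you cannot assume it is equal in your two groups.

Rebuild the labels first. Stimulate every transductant for 72 hours with mitomycin-treated C57BL/6 splenocytes, which match EL4's haplotype, and separately with treated EL4. Include BALB/c splenocytes, a BALB/c tumor, and responders alone, in triplicate with an independent repeat. Using ANOVA with Tukey's correction, require a response above the chain's own backgrounds and above equally stimulated untransduced and vector-only cells.

Take positives from either assay into a 24-hour killing test at 2:1, scoring the propidium iodide-positive share of fluorescent targets. Call a chain functional only if it significantly outkills control cells on EL4 and spares the BALB/c tumor. Test the double negatives too, ideally all of them, since you are estimating frequencies. Then apply Fisher's test to the killing results.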